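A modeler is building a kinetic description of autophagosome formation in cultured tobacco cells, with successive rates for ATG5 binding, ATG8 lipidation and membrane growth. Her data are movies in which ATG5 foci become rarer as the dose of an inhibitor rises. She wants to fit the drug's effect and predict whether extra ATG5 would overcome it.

The usual approach fits focus counts by lowering the binding rate, which wrongly equates visible protein with bound protein.

Let structure i carry nᵢ molecules, and let detection require T molecules. Bound protein is B = Σnᵢ, whereas the count includes only structures with nᵢ ≥ T. A count of zero thus fits either B = 0 or a large B divided among faint structures.

To constrain B, ultracentrifuge cleared, detergent-free lysates of cells treated as in the movies, and blot totals, supernatants and pellets. The pellet's ATG12–ATG5 signal P scales with B and membrane recovery. A membrane marker M scales with recovery, which therefore cancels:

R = (P/M with drug) ÷ (P/M with vehicle).

This assumes clean separation and no aggregation, so check with a soluble marker and flotation. Repeat for ATG18. Since R says nothing about lipidation, measure ATG8–PE early on a urea gel.

If R falls with steady totals, fit weaker binding or retention. If R holds or rises, fit a later step, at or before lipidation when ATG8–PE falls, and in assembly when it persists. Predicting rescue from restored binding would then be unfounded.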